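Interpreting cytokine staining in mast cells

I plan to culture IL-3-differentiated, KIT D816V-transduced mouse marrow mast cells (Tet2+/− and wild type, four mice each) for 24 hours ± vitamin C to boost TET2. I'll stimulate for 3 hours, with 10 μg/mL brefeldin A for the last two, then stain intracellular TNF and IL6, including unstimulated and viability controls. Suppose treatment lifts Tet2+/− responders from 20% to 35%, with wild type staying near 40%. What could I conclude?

Your comparison assumes that anything vitamin C does apart from stimulating TET2 would also appear in wild type, and so cancel. But the genotypes start at different levels. Wild type may already have enough TET activity, or have reached its maximum responder fraction, leaving room for improvement only in heterozygotes. Vitamin C also supports TET3 and Jumonji histone demethylases, and TET3 overlaps functionally with TET2. Compensation could therefore produce exactly this pattern. It could plausibly supply much of the 15-point gain, although stimulation of the remaining TET2 is also credible.

Cytokine released during the hour before brefeldin A might also differ between groups. However, two hours of subsequent accumulation should identify most responders, so this is unlikely to explain the shift, especially if IL6 agrees with TNF, which can be prestored.

You could conclude that vitamin C largely restores the cytokine-positive fraction in Tet2+/− KIT D816V mast cells, closing about three quarters of the gap. You could not yet attribute that to TET2. Repeat the treatment after removing the remaining TET2, and separately after depleting TET3. Rescue that persists without TET2 would show another route, while its loss in cells that can still respond would support TET2 dependence. Increased 5-hydroxymethylcytosine alone would not distinguish the enzymes.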